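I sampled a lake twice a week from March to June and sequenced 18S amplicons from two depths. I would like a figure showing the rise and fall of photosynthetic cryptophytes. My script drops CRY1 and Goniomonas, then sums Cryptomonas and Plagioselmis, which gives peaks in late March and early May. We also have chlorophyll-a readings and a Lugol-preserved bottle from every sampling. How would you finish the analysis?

Build the curve from your bottles. Cryptophytes without chloroplasts can be abundant and apparently get assigned to photosynthetic genera, so dropping CRY1 and Goniomonas could leave a largely heterotrophic peak.

In settling chambers, count and measure only chloroplast-bearing cryptophytes. Multiply cells per milliliter by mean cell volume for each taxon, sum, and plot this biovolume by date and depth. Show the reads separately, labeled as plastidic and aplastidic combined.

Evidence for these hidden cells is limited, so check whether each read peak has matching plastidic cells and chlorophyll in your lake.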